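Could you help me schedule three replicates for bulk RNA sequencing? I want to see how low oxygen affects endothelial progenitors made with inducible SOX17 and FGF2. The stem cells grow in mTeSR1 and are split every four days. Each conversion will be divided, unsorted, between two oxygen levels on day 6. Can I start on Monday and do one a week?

Your calendar covers the conversion but takes the culture feeding into it for granted. Cells bring their earlier metabolic life with them, however uniformly you treat them afterwards. In yeast, the ADH2 promoter is strong after growth on ethanol yet weak when cells in minimal medium move to ethanol from glucose, possibly because they can make little protein by then.

For you, that earlier life is in mTeSR1, so expect roughly 50–65% CD31+CD34+ cells. All three replicates could agree nicely on an "endothelial" response that partly belongs to unconverted cells.

Put the start back about two weeks and give the stock three passages in albumin-free E8. Such adaptation can yield about 90% purity, although nobody knows why and lines may differ. Allow another week to compare it with your current stock under identical induction. If the gain holds, run your weekly replicates from E8 cultures, checking CD31/CD34 in each before submitting RNA.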